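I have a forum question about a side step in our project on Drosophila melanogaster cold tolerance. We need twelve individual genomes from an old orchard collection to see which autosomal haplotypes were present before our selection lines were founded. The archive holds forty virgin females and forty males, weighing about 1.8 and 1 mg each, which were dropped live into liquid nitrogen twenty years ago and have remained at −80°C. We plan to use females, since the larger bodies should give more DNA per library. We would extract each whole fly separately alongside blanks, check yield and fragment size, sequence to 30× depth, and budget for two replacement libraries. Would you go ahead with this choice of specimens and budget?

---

Choosing females assumes that the DNA in each body belongs to one individual, so let's see how that could fail. A mated female stores sperm, and a whole-body extract could then carry a little of her mates' DNA. But these are virgins, and their unfertilized eggs contain only their own alleles. Even if one had been misclassified, stored sperm should contribute very little beside her own tissues, far below the roughly half of reads expected for a true heterozygous allele.

What nobody has measured is whether the extra weight means extra useful DNA. Suppose it is mostly yolk and fat. The gain would then be smaller than the weights suggest, but that gives us no reason to expect less DNA than from a male, and a single fly of either sex normally supplies enough for a short-read library. I also know, as a matter of fly biology, that ovarian nurse and follicle cells are polyploid and underreplicate some heterochromatin. That could thin coverage near centromeres, but it should affect both homologues alike and leave most of the autosomal arms well covered at 30×.

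Could the bigger bodies have decayed before freezing or in storage? Flies this small freeze within moments in liquid nitrogen, and these went in alive and stayed at −80°C. Nucleases have had almost no opportunity to act, and your fragment check would reveal an exception before you paid to sequence it.

Would males make the haplotypes easier to read? Their single X comes already phased, but your question concerns autosomes, where both sexes are diploid and pose the same phasing problem. Twelve flies of either sex sample twenty-four copies of each autosome, which suits finding the common haplotypes.

That leaves ordinary handling and library failures. Two replacements for twelve is a reasonable allowance with material this well preserved, and twenty-eight spare females let you replace a poor extract cheaply. None of the objections holds up, so I am confident in the plan. Go ahead with the females and the budget as written.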